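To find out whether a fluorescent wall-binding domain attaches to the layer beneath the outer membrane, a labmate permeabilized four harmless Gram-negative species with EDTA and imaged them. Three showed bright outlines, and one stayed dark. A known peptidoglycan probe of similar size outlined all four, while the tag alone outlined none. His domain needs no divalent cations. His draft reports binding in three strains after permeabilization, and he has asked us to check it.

Treating every sample with EDTA is customary, but it can mislead when the aim is to map recognition of native surfaces. Ligands may disappear with lipopolysaccharide or S-layers, so that aim requires untreated portions of all species.

His question concerns binding beneath the outer membrane, however, and losing surface ligands does not compromise the answer. Permeabilization is appropriate, and the reference probe confirms access in all four strains. He should keep his conclusion that three bind the domain after permeabilization and report no detectable binding for the fourth under those conditions.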